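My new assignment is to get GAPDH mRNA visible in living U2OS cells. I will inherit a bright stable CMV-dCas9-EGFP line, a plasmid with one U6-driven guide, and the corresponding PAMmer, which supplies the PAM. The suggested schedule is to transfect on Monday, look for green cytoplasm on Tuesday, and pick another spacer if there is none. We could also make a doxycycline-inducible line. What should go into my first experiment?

The weak point is Tuesday's decision. A dark cytoplasm wouldn't condemn the spacer, because guide dose can limit how much dCas9 relocates in this line. More cassettes raise the cytoplasm-to-nucleus ratio and lower nucleolar signal. I should spend my cloning time on three or six tandem copies of the guide I have, on one plasmid with mCherry.

That gives me four conditions: single and tandem GAPDH guides, and single and tandem non-targeting guides. All get PAMmer and 500 ng total plasmid per well in 24-well format. A day later I'll score the ratio and absolute cytoplasmic fluorescence in mCherry-positive cells. If the control climbs just as far, I'll call the shift nonspecific. A selective rise goes on to smFISH, while no rise sends me to check delivery, PAMmer, spacer and dCas9 level.

TRE3G-driven dCas9 would reduce guide-free cytoplasmic background, with 1.0 μg/mL doxycycline added 12 hours before transfection. But it needs a separate line and titration, and I can't assume it would make one cassette sufficient.

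For bulk relocation with an abundant target, I'll use the existing line and build the tandem plasmid first.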